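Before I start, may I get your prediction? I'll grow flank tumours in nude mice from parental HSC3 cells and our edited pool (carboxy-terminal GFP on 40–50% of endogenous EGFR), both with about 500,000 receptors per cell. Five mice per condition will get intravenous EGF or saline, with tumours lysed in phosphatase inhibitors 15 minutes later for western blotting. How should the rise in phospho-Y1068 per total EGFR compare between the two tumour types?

The component most likely to do something beyond its job is the GFP, since it sits on the tail that carries the phosphorylation and Cbl docking sites. However, Y1068 lies more than a hundred residues from the end of a flexible tail, and carboxy-terminal GFP fusions generally retain normal kinase activation, ubiquitylation and internalisation. Your tag is on the endogenous gene, so overexpression isn't a concern, and 15 minutes leaves little time for differences in degradation to matter. With only 40–50% of receptors tagged, even a 20% defect in those would lower the overall signal by only about 10%, which a tumour western would hardly resolve.

The tag also adds about 27 kDa, so the edited tumours will give two EGFR bands. The larger may transfer a little less efficiently, but that largely cancels in its phospho/total ratio. A total EGFR antibody against the extreme carboxy terminus could under-read the fusion, so use one against another region and sum both bands for each signal. The untagged band also gives you a useful comparison within each lane, with identical EGF delivery and handling.

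The injection, excision and lysis are shared by both tumour types. Differences in perfusion and time to lysis will add scatter, but I see little reason for a systematic difference between similarly sized tumours, particularly as a pool avoids the quirks of a single clone.

I expect essentially the same rise in phospho-Y1068 per total EGFR in parental and edited tumours, with the tagged and untagged bands responding in parallel. The size of that shared rise will depend on your EGF dose and how much reaches the tumour.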